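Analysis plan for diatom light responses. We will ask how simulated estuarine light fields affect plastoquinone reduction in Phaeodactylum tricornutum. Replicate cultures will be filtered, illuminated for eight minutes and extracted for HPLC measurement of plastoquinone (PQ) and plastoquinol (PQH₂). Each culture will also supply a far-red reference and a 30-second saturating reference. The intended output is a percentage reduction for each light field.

A sample under prolonged weak light can be more reduced than the reference intended to mark full reduction. In one photoautotrophic, CO₂-supplemented Chlamydomonas strain on filters, brief saturation reduces about half of total PQ, with or without the oxidation inhibitor DBMIB. Five minutes of dim white light favoring photosystem II reduces around two-thirds. Because this behavior is not established in diatoms, we will test our reference directly.

Each culture will provide two filters with matched handling time, one for saturation and one for the full eight minutes under our most reducing light field. We will compare F = PQH₂/(PQ + PQH₂) within pairs. Consistently greater experimental values will rule out the reference as a maximum.

In that event, we will first try making F the lead outcome, since it is reference-independent, describing it as the reduced share of whole-cell PQ. The index, 100 × (F − F_ox)/(F_red − F_ox), will follow, using the far-red (F_ox) and saturating (F_red) fractions. A narrow reference span amplifies error, so marginal excesses may be inconclusive. All index values will enter the statistics untruncated.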